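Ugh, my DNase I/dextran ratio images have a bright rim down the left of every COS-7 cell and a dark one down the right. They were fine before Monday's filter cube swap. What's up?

Your two channels are almost certainly out of register. The new cube probably shifts one image sideways, and even a pixel's offset gives opposite bright and dark rims when you divide.

Check that the cube is fully seated, then image multicolor beads, such as TetraSpeck, in both channels with your usual objective. Measure the offset and apply that subpixel translation to one channel in Fiji before subtracting background, masking and dividing. The same correction should rescue everything since Monday, but take a bead image before reseating anything so you capture the existing shift.

Without beads, align on the cell outlines. If the offset varies between acquisitions, have the turret checked or use a multiband cube that stays put for both channels.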